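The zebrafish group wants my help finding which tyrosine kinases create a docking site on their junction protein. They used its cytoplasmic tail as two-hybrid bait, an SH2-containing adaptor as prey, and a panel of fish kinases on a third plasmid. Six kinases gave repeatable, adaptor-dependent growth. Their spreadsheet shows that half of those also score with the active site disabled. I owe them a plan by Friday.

Adaptors can bind kinases, so a disabled enzyme might tether this one to the tail, concealing a real contribution from phosphorylation. I can't reject that half yet, and I'll mark them undetermined.

For all six, I'll express the tail in mammalian cells with working kinase, equally expressed disabled kinase or vector. I'll quantify phosphostain divided by total protein on the immunoprecipitated tail, then tail captured by recombinant adaptor divided by input. Only a rise in both, over both controls and outside replicate spread, earns a recommendation. That rule applies whatever the yeast did.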